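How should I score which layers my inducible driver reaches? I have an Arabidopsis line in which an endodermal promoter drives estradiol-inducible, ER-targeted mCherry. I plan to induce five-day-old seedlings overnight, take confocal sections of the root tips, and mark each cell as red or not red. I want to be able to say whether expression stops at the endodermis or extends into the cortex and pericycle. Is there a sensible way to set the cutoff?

**Best answer:** Score by where the signal sits inside the cell. Induced ER-mCherry gives neighboring root cells a weak nuclear and cytoplasmic halo, so counting everything red can add layers to your domain. Movement of free mCherry is the likely explanation, but it is unproven.

Drive ER-targeted CFP from the same promoter. It is detected only in source cells, though it may be less sensitive. Pick a line with clearly induced CFP, and image wild type at identical settings. Count only cells with a clear ER network or perinuclear ring above that background.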